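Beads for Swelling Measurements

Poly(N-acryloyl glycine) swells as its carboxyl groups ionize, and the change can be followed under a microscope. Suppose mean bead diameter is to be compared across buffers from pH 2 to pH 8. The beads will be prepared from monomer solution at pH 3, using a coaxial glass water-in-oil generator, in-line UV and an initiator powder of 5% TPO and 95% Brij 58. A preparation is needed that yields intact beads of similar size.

The critical quantity is the powder loading, which should be 0.001 wt%. Although 0.1 wt% performs well in films, it gives beads whose diameters have a coefficient of variation greater than 50%, enough to obscure modest swelling. The effect is tentatively attributed to the surfactant's influence on droplet formation.

Prepare the monomer at 25 wt%, since 10 wt% leaves debris at comparable exposures. Deliver it at 60 µL/h into oil flowing at 2400–3600 µL/h. The variation is then about 5%, rising to some 15% if the oil is driven at 4800 µL/h. Approximately 20 minutes of irradiation brings conversion above 90%.

Film gel times are an unreliable guide to exposure, and these settings are not assured with other lamps or oils, so inspect a sample before dividing the batch among buffers. Look for separate, round beads in a liquid free of fragments. Where fragments appear, prolong the irradiation before considering more initiator, and accept the batch once the beads are clean and unfused.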